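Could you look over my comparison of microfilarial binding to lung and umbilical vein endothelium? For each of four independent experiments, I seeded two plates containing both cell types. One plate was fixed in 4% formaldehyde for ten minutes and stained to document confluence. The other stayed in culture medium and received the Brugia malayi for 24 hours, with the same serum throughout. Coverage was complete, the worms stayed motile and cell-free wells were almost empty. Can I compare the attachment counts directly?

Yes, you can use a standard paired comparison. Trouble arises when worms are offered an aldehyde-fixed monolayer as a stand-in for inactive cells. Fixation can increase attachment tenfold or more, which is why that question requires unfixed cells with verified metabolic inhibition. Your formaldehyde went only onto the staining plate, so the worms never met a fixed surface.

Start by averaging the replicate wells for each cell type within each experiment. Calculate d = ln(lung count/umbilical count), giving four values. Report exp(mean(d)) as the fold difference, and obtain 95% limits by exponentiating mean(d) ± 3.182 × SD(d)/2. If the interval excludes one, you have evidence that these cultures differ in binding under your conditions. If it includes one, avoid calling them equivalent on that basis. Show the individual pairs and the background counts as well.

You need no extra control for this question. Should you later study cell activity, test fixation and azide afresh on each cell type, because results from different groups are mixed.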